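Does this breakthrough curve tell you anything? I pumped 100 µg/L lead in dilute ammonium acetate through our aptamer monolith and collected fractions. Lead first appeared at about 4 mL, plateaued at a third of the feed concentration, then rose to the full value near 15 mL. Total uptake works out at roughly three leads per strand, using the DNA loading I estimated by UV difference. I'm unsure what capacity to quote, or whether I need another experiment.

Yes, the two steps suggest two kinds of uptake, probably fast, strong binding followed by slower or weaker binding to the DNA backbone or monolith. In dilute monovalent salt like yours, DNA tends to hold lead regardless of sequence, so even the first step may not be recognition. Three leads per strand fits that, although UV difference is too uncertain to establish stoichiometry. Uneven flow could also give this shape, with a third of the feed taking a path that saturates early.

For now, quote a dynamic capacity of about 0.4 µg (1.9 nmol), from 4 mL at 100 µg/L, less the dead volume contribution. State the medium, flow rate, pH, bed volume and breakthrough threshold, usually 5 or 10%. Give the integrated uptake separately as total capacity under those conditions. Neither is yet the aptamer's capacity.

Next, repeat the curve in 5 mM MgCl₂ alone at pH 6.0, since magnesium probably occupies the nonspecific sites. This works for lead aptamers on Sepharose at 4 °C, so check it on your support by running a poly-T monolith alongside, or a DNA-free one if that's all you have. A scrambled guanine-rich aptamer may still fold and bind lead. Uptake above the poly-T control estimates the aptamer's contribution. Wash both with the same medium, then elute to check the mass balance and that the control holds little lead.

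If the plateau remains unexplained, halve the flow, which should lower it if binding is slow. An unretained tracer emerging in two steps would indicate channelling, calling for resealing or a new monolith. Before publishing a per-strand figure, check the DNA loading by digesting a spare monolith and measuring phosphorus.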